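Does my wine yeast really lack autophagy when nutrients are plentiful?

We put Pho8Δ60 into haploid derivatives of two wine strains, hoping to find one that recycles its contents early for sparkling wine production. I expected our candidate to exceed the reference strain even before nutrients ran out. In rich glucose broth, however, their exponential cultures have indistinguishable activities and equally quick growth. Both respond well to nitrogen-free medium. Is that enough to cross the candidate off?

No, because your broth may be hiding a real difference. Each doubling spreads the activated reporter over twice as much cell material, while assay background persists. That compresses the difference even between strains with identical growth curves. Your nitrogen-free samples avoid this loss, so they cannot tell you how sensitive the assay is during growth.

Try holding the cells in S phase with nutrients still present. Use at least three exponential cultures per strain at OD600 0.3, in synthetic medium if possible. Collect a baseline, then mix nine volumes of culture with one of fresh 2 M hydroxyurea made in that medium. Keep untreated portions growing alongside. Collect 15–20 OD units after four and eight hours, and normalize activity to protein. If the candidate pulls away from a steady reference, keep it. If neither moves, you have better grounds to drop it.

Support for this comes from just one Atg13 mutant, so validate it in your wine backgrounds. Growth should slow, Sch9 Thr737 should stay phosphorylated, and the drug should leave reference activity unchanged. Avoid rapamycin, which would itself induce autophagy.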